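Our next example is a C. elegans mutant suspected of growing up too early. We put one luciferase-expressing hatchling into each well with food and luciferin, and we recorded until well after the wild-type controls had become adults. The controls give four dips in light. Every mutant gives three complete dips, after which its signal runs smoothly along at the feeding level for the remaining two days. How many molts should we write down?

Write down three. You would have reason to hesitate if the light leapt upward when another dip was due, because that can signal an attempted molt with the pharyngeal cuticle left unshed. Then you would fetch the worms from their wells and look at their heads. These traces, however, stay smooth for two days, with no leap or partial dip, which leaves ample time for even a delayed molt. Simply counting dips is right here. Report that, in this liquid culture, the mutant leaves the molting cycle one molt early.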